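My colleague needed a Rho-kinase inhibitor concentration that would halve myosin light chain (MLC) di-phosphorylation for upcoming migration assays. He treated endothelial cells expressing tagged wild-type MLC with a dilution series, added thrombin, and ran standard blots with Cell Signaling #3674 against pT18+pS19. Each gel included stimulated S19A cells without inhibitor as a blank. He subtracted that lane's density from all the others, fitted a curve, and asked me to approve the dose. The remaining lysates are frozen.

On immunoblots, #3674 recognizes S19A MLC that is phosphorylated only at T18. Wild type and S19A should both produce bands, whereas T18A and T18A/S19A should not. His blank therefore probably contains real signal. Subtracting it makes the curve reach half its starting value too early, so he would choose too little inhibitor.

I would ask for these changes before approving a dose.

1. Replace the blank with identically tagged T18A/S19A, and use a vector control to identify endogenous MLC.
2. Run wild type and all three mutants, with and without thrombin, on Phos-tag gels, which separate MLC by phosphate number. Probe parallel blots for total MLC, pS19 and pT18+pS19. Any S19A signal should align with singly phosphorylated tagged wild type.
3. Run the dilution series likewise. On the total-MLC blot, divide the top band by the sum of all three forms, and refit using that fraction.

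Clean results in native lysates or dark S19A cells in immunofluorescence would not rescue his blank, because specificity must be shown for this mutant in this assay.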